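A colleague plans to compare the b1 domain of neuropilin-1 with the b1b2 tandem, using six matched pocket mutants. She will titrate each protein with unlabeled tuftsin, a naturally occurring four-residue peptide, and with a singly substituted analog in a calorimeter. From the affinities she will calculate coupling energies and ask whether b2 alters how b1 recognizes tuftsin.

The design is sound. A second peptide length is called for when a clipped, labeled fragment stands in for a larger ligand. In PSD-95 PDZ3, extending dansylated CRIPT makes isolated and multidomain coupling maps more alike. Here, tuftsin is the whole natural ligand and carries no dye, so there are no missing residues to restore and no label to move.

Run matching cycles, subtract b1 couplings from b1b2 couplings, and replicate with propagated errors. Attribute convincing differences to b2 for tuftsin binding, and proceed as planned.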